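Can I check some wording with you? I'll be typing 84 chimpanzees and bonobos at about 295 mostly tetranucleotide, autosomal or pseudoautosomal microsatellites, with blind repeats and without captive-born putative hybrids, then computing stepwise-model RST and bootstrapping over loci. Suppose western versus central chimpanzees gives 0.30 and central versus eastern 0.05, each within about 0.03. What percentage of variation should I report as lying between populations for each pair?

I'll start with what RST assumes. It was built for microsatellites that mostly gain or lose single repeats, so that squared differences in length track time since common ancestry. The stepwise model is a reasonable approximation for human tetranucleotides, and I'd expect chimpanzee loci to behave similarly. Autosomal and pseudoautosomal markers also give two copies in both sexes.

My main question is whether multistep mutations, flanking indels or limits on allele length could distort the estimates. Jumps mostly add noise, because they raise the variance both within and between populations. Length limits can depress RST, but mainly over deep divergences, so I'd worry more about comparisons with bonobos than among these chimpanzee populations. To erase a sixfold contrast, the distortion would need to be large and shared across many loci, or come from a few dominant outliers. The first is unlikely, and the second would widen the bootstrap intervals well beyond 0.03.

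RST is already the between-population fraction of allele-size variance, so I don't need to square or otherwise transform it. I'd report about 30% for western versus central and about 5% for central versus eastern: "Differences between populations accounted for approximately 30% of microsatellite allele-size variance between western and central chimpanzees (RST = 0.30) and 5% between central and eastern chimpanzees (RST = 0.05)." I'd add the bootstrap intervals, roughly 27–33% and 2–8%. The remaining 70% and 95% lie within populations.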